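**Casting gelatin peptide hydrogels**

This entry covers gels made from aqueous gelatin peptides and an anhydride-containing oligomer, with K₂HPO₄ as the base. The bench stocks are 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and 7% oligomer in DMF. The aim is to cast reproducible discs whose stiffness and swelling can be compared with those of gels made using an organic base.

1. Add 40 µL of phosphate to 160 µL of peptide. Expect a white precipitate, probably from local salting out. Keep the full dose, because the base keeps amines unprotonated and reactive.
2. **Mix thoroughly for at least 30 s, and continue until completely clear.** This step matters most. Combining all three stocks together starts cross-linking around undissolved material and gives soft, patchy gels. Adding phosphate last invites the same problem.
3. Add 200 µL of oligomer and start the timer, since the reaction begins now.
4. Vortex for 5 s and fill the mould promptly, while the mixture flows freely.
5. Establish curing time with a test disc or rheometer time sweep, because gelation takes roughly three times longer than with organic base.
6. Compare washed discs with organic-base controls for swollen storage modulus, water content and salt-corrected dry mass. They should be broadly similar, but evidence for this procedure is limited.

Whenever you change the gelatin or raise concentrations, confirm that the precipitate still dissolves. Do not substitute K₃PO₄, which makes weaker gels even after premixing.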